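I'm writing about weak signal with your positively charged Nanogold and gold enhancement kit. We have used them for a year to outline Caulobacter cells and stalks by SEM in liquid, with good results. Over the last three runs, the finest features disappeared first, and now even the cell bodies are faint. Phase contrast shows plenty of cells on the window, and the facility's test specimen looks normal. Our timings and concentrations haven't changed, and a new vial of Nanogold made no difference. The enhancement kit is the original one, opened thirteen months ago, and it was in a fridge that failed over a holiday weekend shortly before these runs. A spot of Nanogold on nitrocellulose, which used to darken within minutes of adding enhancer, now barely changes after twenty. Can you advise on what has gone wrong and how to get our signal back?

The enhancement reagents have almost certainly deteriorated, probably through age and the fridge failure. Your spot test fails without cells or a microscope involved, and new Nanogold didn't help. Weak enhancement leaves smaller particles, so fine features vanish first.

- Replace the kit, since longer development with the old one is unreliable.
- Before using cells, compare both kits on duplicate Nanogold spots. The new one should darken within minutes. If neither does, remake your buffers and rinse water, then retest.
- Resume your usual timings with one trial dish, rinsing well with deionized water before enhancement.

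Store the replacement as labeled and spot-test it before each run. If you've kept the faint dishes fixed and wet, try enhancing them again, as the gold should still be bound.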